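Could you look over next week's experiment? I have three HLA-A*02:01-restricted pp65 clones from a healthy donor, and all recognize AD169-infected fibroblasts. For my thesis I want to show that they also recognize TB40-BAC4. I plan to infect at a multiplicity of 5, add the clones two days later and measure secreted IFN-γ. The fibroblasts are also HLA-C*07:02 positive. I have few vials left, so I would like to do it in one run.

Spend one vial on a pilot first, because all three clones could read at background on that schedule, even with IFN-γ-pretreated targets. TB40-BAC4 is missing US2, US3 and US6, yet its US11 appears sufficient when pp65 is limited. AD169 probably hides this by delivering so much pp65.

1. With one stock, vary addition time, dose and effector separately. Reports conflict, and engineered T cells cultured with targets from infection onward can recognize clinical-like strains, so your conditions need their own check.
2. Include uninfected, peptide-loaded and AD169-infected cells of the same line, and leave test supernatants undiluted.
3. Borrow an HLA-C*07:02-restricted IE-1 clone as a control that largely withstands US11. Give targets 300 U/mL IFN-γ for 72 hours before infection, and wash before co-culture.
4. Score responses as (infected − uninfected) / (peptide-loaded − uninfected).

A score near zero with good peptide and IE-1 responses suggests that your clones work but their epitope is poorly presented. If only peptide works for both specificities, stain for IE-1 to confirm infection.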